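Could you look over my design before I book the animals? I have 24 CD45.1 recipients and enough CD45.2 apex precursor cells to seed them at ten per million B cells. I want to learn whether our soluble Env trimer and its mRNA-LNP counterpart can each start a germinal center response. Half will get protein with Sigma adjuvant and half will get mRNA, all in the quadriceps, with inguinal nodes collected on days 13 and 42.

Donor cells appear in germinal centers when enough recognizable antigen reaches them, so your counts will reflect delivery as well as immunogen quality. Apex trimer in Sigma adjuvant can be nearly silent in muscle yet prime through the peritoneum. Your design could therefore reject a functional protein.

Divide the mice into three groups of eight. Make intraperitoneal protein the main test: combine 10 μg in 100 μL of PBS with 100 μL of adjuvant, mix for 25 minutes or longer, and inject it all a day after transfer. Harvest spleens from these animals.

Keep mRNA in the thighs, at 10 μg in 100 μL total if your volume limits permit. Use the last eight for intramuscular protein, purely as a route control. Harvest inguinal nodes from both.

At each date, score the donor share of germinal center B cells and verify that they bind trimer but not its epitope knockout. Your protein groups will reveal whether route matters for your construct, which is worth checking because the evidence comes from a single formulation.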